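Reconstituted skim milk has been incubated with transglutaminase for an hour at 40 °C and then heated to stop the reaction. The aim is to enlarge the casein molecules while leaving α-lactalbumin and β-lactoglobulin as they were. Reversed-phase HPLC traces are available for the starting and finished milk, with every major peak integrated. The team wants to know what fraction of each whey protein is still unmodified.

Start with what the detector records. In enzyme-free milk, a whey peak has area A₀ = kC₀, where C₀ is the monomer concentration and k is its response factor. After treatment, the area is A = kC + X, where X is the signal from anything else eluting there. Dividing gives

A/A₀ = C/C₀ + X/A₀.

The wanted fraction is C/C₀, so the area ratio gives it only when X is negligible. Cross-linked products probably contribute to X, although their identity and contribution are not established. Little is needed: if the converted casein amounts to twice the whey protein and responds equally, a twentieth of it would mask a whey loss of a tenth.

One equation cannot fix two unknowns, and the procedure follows from that.

1. To define C₀ fairly, incubate and inactivate milk identically at 0, 1, 2 and 3 U/g protein. Keep unheated milk to reveal what heating alone does.

2. Calculate A/A₀ against the heated zero dose. Since C cannot exceed C₀, a ratio above one by more than repeatability reveals interference. A ratio near one decides nothing, because X may replace the lost signal.

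3. Obtain C by another principle. Run non-reducing SDS-PAGE on a 4–20% gradient with milk protein standards. Fading monomer bands show modification, and calibrated densitometry estimates C/C₀, though it says nothing about folding. Another reversed-phase method may have its own X, while size exclusion overlaps casein monomers with whey proteins.

4. Cross-check the total. Precipitate at pH 4.6, filter at 0.45 µm and measure nitrogen by Dumas combustion. Protein equals (filtrate nitrogen − non-protein nitrogen) × 6.38, corrected for dilution, and retention equals treated divided by control protein. This pools all acid-soluble proteins, so inspect the filtrate on a gel for cross-linked material.

Conclude that the whey proteins were spared only if these independent measurements are precise enough to exclude a loss that matters.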